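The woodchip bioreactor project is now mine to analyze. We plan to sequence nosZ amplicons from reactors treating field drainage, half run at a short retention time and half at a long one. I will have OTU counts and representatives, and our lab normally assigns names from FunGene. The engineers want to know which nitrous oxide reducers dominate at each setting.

Since names are the deliverable, I should test the references first. For nrfA in agricultural soil, plain FunGene lineages stop at Bacteria for many abundant OTUs that respond to treatment, and a clade-labeled database leaves far fewer unnamed. That might reflect the labels or simply closer references. The benefit is not established for nosZ on woodchips.

I will assemble nosZ sequences with established clades, add environmental clones within those clades, and pad missing ranks. One copy keeps plain lineages. In the other, every rank gets a clade prefix, taken from the sequence's assignment and never the organism's name. Then I will run mothur's Wang classifier against both copies and FunGene at the same bootstrap cutoff, with 50% as a workable choice. Known sequences withheld from all three will measure errors. Clone-only matches get their own tally and will be reported as clades.

If FunGene reliably names what the engineers need, it stays. If the plain curated copy supplies the gain, I will adopt those references, adding prefixes if they yield further names without more errors. If neither helps, I will look for closer references.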